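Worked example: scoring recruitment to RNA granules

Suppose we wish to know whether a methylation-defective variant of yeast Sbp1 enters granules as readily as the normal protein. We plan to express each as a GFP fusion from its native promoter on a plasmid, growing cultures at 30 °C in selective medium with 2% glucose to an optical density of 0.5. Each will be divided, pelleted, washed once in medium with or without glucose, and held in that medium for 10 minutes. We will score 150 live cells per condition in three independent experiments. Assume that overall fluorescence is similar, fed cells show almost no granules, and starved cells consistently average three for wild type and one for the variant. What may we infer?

My first thought is whether one wash and ten minutes really starve the cells. If each spin leaves roughly 2% of the liquid behind, washing and resuspending take glucose from 2% to around 0.001%. Glucose withdrawal shuts down yeast translation within minutes, and the wild type's rise from almost no granules to three shows that the treatment works. To create the difference, poor washing would have to affect the variant selectively in all three experiments. I find that unlikely, particularly as the variant also responds. The glucose-washed cells show that pelleting alone isn't producing the foci.

Could the variant simply be harder to see? Lower expression would push faint granules below detection, but the tag and promoter are the same and overall fluorescence is similar. Fewer visible foci therefore means that the protein is less readily concentrated into them.

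I also need to consider how much mechanism I can attach to that. Changing methylatable residues can alter binding independently of methylation, and Sbp1-GFP alone doesn't distinguish poorer entry into existing granules from the formation of fewer granules. Both affect the explanation, although neither removes the localization defect.

I would infer that the variant accumulates in granules less readily than normal Sbp1 after ten minutes of glucose withdrawal, giving about a third as many visible foci. Its localization is impaired but not abolished, and could be either delayed or persistently reduced. That is consistent with a role for methylation without proving one. To claim further that the granules themselves assemble normally, I would add an independent marker such as Edc3-mCherry.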